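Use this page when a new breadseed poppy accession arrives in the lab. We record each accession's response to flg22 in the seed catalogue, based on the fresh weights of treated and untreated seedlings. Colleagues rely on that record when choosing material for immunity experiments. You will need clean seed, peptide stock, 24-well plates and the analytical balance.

1. Germinate on solid MS for three days. These plates may contain sucrose.
2. Prepare liquid MS with vitamins, pH 5.7, **without sucrose**. Do not borrow the Arabidopsis bottle, because its 1% sucrose can make a responsive poppy score as negative.
3. On first testing, add a matching set with 1% sucrose, handled identically. The sugar effect rests on little evidence, so we verify it ourselves.
4. Place seedlings in 500 µL per well with 5 µM flg22 or water. Include Arabidopsis to check the peptide, remembering that it responds even in medium unsuitable for poppy.
5. Grow for seven days at 23–25 °C under 16-hour days. Refresh neither set, so that only sugar differs.
6. Weigh at least eight seedlings per treatment and repeat independently, since the expected reduction is only about a quarter.
7. Record 100 × (1 − treated mean / mock mean) by accession, medium and run, so that medium effects stay visible.
8. Before entering "insensitive", test roots with Amplex Red, because a reactive oxygen burst can reveal perception that weighing missed.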